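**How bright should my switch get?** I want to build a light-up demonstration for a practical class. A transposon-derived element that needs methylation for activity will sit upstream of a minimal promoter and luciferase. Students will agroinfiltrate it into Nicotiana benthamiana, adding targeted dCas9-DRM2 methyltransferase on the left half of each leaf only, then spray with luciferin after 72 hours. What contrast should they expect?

**Best answer.** Your off state relies on a living host leaving undone something it is equipped to do. Whenever a host provides the input first, the control is already treated, and a further dose achieves little.

Biochemists meet this when they look for a protein's binding partner by adding compounds and watching for greater heat stability. The true partner can do nothing, probably because the protein comes out of its production cells already loaded. Stripping the protein lets the response appear.

Your element may likewise pick up methylation from the leaf. Be prepared for both halves to glow about equally, which would teach the class that methylation is irrelevant. The evidence is thin, and host methylation is inferred, but an element of this kind can be active unedited, ignore DRM2 and still dim when demethylated.

So pilot a switch that turns the light down. Fuse dCas9 to the catalytic domain of the demethylase TET1, and compare targeting with scrambled guides within each leaf, repeating with dead TET1 to expose binding effects. Try central and terminal guides individually, since editing appears to be local. Bisulfite sequencing should show whether the reporter starts out heavily methylated. If so, and you still want an on switch, try building it in Saccharomyces cerevisiae, which lacks DNA methylation.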